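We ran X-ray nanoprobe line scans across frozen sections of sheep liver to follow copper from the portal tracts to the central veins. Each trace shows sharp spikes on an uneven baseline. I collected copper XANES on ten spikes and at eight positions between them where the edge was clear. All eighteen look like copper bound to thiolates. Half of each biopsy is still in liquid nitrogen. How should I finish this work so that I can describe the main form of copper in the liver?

Record bulk XANES on the remaining biopsy, kept frozen, and compare it with your spike spectra. A nanoprobe gives a clear edge only where there is enough copper, so your eight intervening positions may be enriched too. They can match the spikes while dilute tissue, possibly holding most of the copper, uses another ligand. More such positions won't settle it.

Fit both datasets with identical standards and calibration, and describe the liver from the bulk fit. Until then, report thiolate binding at the measured positions, give their loading, and leave overall speciation undetermined.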